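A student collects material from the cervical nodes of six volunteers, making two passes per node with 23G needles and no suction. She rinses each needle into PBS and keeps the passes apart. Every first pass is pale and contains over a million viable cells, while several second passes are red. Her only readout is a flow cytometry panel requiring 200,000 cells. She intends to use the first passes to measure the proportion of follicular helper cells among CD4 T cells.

Question 1. When can choosing the palest pass weaken a node experiment?

Answer. It can do so when the target is soluble protein in the rinse. The needle's few microliters are diluted around a hundredfold, and poor recovery pushes proteins below detection. Limited evidence then favors the second pass's first rinse, checked against equally diluted blood.

Question 2. Does that concern change this student's choice?

Answer. It does not, because she measures only cells and already has at least five times the number needed. Centrifugation collects them from the rinse, so the buffer volume does not alter their proportions. Adding a red second pass could introduce circulating T cells and lower the apparent follicular helper fraction. Her first passes are suitable.

Question 3. How should she proceed?

Answer. She should pellet each first pass at 400 g for five minutes and stain for viability, CD3, CD4, CXCR5, and PD-1. After gating live single CD4 T cells, she should report the percentage high in both CXCR5 and PD-1, using her usual gating controls.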